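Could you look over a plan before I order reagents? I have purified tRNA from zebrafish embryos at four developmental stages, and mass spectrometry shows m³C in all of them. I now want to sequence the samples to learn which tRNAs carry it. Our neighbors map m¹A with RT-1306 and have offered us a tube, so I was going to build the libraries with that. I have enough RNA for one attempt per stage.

Use ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C. It crosses m³C readily and leaves abundant mismatches, despite its M-MuLV ancestry. Your neighbors' enzyme was evolved for a different methylated base, and that advantage need not transfer. Expect slightly fewer mutations from RT-1306 or from error-prone HIV-1 RT, which also tends to stop more.

Support for this order is narrow, and the HIV enzymes may improve with more magnesium. Before spending embryo RNA, you can try the candidates on synthetic m³C RNA. Score each as mutated read-through reads over all reads reaching the site, counting stops.

For the embryos, spike in that oligo before 3′ adapter ligation. If you can spare the material, give two-thirds of the ligated RNA two hours with AlkB D135S at 25 °C. Follow the 42 °C reverse transcription with 16 hours at 35 °C, then attach the second adapter to the cDNA. Shortlist cytidines reaching 20 reads, 20% mismatches and a 50% relative drop after AlkB, and confirm unfamiliar positions independently.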